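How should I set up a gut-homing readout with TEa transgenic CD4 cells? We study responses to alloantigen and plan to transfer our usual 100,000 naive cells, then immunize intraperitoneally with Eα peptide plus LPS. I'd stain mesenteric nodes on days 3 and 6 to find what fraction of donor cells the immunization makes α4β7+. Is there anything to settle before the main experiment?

Most people would keep the usual transfer, perhaps checking it against a smaller one at the final harvest. A late check can miss an early effect, though. In OT-II transfers with intraperitoneal ovalbumin and poly(I:C), 50,000–200,000 cells give a higher α4β7+ donor fraction in mesenteric nodes than 5,000 on day 3, and that difference is gone by day 5.

Your receptor, antigen and adjuvant differ, so begin with a pilot. Decide how many percentage points would alter your interpretation. Transfer either 100,000 or 5,000 TEa cells, immunize identically, and stain mesenteric node donor cells from both groups on each planned day, giving priority to day 3. For each day, calculate the high-dose α4β7+ percentage minus the low-dose percentage, with a confidence interval across mice.

Where the interval excludes a difference big enough to matter, use 100,000 cells alone for that day's node measurement. Where it doesn't, include a same-day 5,000-cell group in the main experiment and report the difference, its interval and both transfer sizes.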